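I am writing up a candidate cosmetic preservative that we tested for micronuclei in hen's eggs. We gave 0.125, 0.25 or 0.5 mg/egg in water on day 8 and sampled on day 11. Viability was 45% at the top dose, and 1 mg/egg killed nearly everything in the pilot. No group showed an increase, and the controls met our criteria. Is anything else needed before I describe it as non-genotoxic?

Yes, it needs a day-9 retest. When lethality holds the dose under 1 mg/egg, a genotoxin can kill embryos before it measurably raises micronuclei. Waiting one day may allow about two to ten times the dose.

1. Above all, redo the pilot with one day-9 application, going beyond 5 mg/egg if soluble. Your new maximum must leave at least 40% viable.
2. Run three or more doses up to that maximum alongside both controls, with up to 18 eggs in toxic groups. Dose only once, as daily dosing has no proven detection benefit.
3. On day 11, score six viable eggs per group at 1,000 erythrocytes each.
4. Average the counts as √x + √(x+1) and apply your control criteria.
5. Flag means more than four standard deviations above the historical solvent mean, or a significant one-sided umbrella Williams test (P < 0.05). Increases must exceed the historical range and follow dose or reproduce.

This advice rests on few chemicals, so let the new pilot confirm that your preservative really is better tolerated.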